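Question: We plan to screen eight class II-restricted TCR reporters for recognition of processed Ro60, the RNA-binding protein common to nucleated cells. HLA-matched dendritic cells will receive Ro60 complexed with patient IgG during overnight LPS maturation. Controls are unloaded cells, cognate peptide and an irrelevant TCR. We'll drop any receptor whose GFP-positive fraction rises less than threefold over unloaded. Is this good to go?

Best answer: Your cutoff assumes that cells contain none of a substance until you give it to them, although these cells make it. Wherever that happens, you may be comparing some with more, and even an essential input can seem to do nothing. Biochemists meet this when a purified binding protein shows no stabilisation by its true ligand, probably because it still holds ligand from its production host.

Your unloaded dendritic cells may likewise have Ro60 peptides in their HLA molecules already. An authentic autoreactive TCR would then light up in both wells, score near one, and be dropped. Activation without added protein does occur with Ro60, though its frequency is unknown and its source isn't proven.

Make two changes before running. Add HLA-blocking antibody and its isotype, in separate wells at 10 µg/mL, to unloaded cells as well as loaded ones. Also test the same donor's monocytes (50,000) or PBMCs (300,000) with 50,000 reporters, since weaker presenters may have cleaner baselines.

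Then replace the ratio with two differences in percent GFP-positive cells: loaded minus unloaded, and unloaded with isotype minus unloaded with blocker. If the second clearly exceeds replicate variation and the irrelevant TCR's value, keep that receptor and assess added Ro60 on the quieter presenters.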